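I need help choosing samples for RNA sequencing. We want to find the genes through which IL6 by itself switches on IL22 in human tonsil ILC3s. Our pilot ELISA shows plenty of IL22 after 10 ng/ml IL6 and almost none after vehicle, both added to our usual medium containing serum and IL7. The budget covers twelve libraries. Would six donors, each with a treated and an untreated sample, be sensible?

First repeat the ELISA on washed cells, testing vehicle and IL6 both with and without IL7. Your survival supplement could be amplifying IL6 without raising the baseline, so you might sequence a two-cytokine response. Evidence for this is limited to one mouse line.

Compare the IL6-minus-vehicle difference between media, also per viable cell, and confirm that deprived cells still respond to IL23. If IL6 works alone, sequence six pairs without IL7. If it needs IL7, sequence all four conditions from three donors and describe the response as joint.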